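Stability screening is meant to reveal whether a drug nanosuspension is changing in storage. Light scattering reports the prevailing small particles, so mean size can hold steady while a few large needles grow, probably from dissolved fine material. Microscopy exposes them. Any bulk reading can miss an important subgroup when other members supply most of the signal.

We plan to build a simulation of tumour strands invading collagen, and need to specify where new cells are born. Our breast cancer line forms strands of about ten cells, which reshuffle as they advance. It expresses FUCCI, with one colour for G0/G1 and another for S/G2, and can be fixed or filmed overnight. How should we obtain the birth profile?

The convenient S/G2 colour is a bulk reading, in which cells close to division are mixed with those still replicating. G2 cells are the subgroup that we could miss. Unlike needles, they cannot be picked out just by looking, so they need a marker.

Where they go is a particular fact about strands: cells can replicate at the rear, then gain ground during G2. Leaders can thus produce the most daughters while showing the least EdU. A model built on FUCCI would spread births too evenly, and one built on EdU would put them too far back. Published experience is mixed, so establish what our line does.

1. Map S with EdU, mitosis with phospho-histone H3, and G2 with cytoplasmic cyclin B1 in cells lacking phospho-histone H3.
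2. Examine G2/S by rank for a tipward increase.
3. Fix straight after EdU pulses of 15 to 120 minutes. Under drift, older, unlabelled G2 cells should concentrate forward.
4. Set births from filmed divisions per cell-hour. Add G2 drift if about a hundred tracks, aligned backward from division, show net movement towards the tip.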